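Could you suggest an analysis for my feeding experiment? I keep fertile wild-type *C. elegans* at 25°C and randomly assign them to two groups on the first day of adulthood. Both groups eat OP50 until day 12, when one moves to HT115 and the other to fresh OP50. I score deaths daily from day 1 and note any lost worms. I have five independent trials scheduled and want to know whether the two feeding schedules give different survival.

Your groups eat the same food until day 12, and that settles the choice in favor of the usual logrank test. Lifelong diets at 25°C can defeat logrank because they mostly change mortality before about day 10, after which the curves converge. An early-weighted Wilcoxon test helps there. In your design, any difference during that period is chance, so Wilcoxon would give the most weight to deaths your treatment cannot have caused.

Specify logrank now, censor lost worms when they were last seen alive, and run:

`survdiff(Surv(day, dead) ~ schedule + strata(trial), data = switched, rho = 0)`

Let `switched` contain the worms from both groups that are alive at the day 12 transfer, since earlier deaths say nothing about the new food. Start with enough animals to leave good numbers at that age.

Show the full survival curves, and report the difference in mean remaining lifespan with its confidence interval. A plot of daily mortality on a log scale will show when any effect of the switch appears.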